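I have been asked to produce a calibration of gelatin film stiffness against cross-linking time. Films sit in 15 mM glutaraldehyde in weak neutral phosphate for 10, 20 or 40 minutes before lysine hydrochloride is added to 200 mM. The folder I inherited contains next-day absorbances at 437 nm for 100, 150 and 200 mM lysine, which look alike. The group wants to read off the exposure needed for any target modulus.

My time axis only means something if cross-linking stops promptly, and next-day readings cannot tell me that. The 200 mM dose also delivers 200 mM chloride. Salt can slow the reaction enough to outweigh the extra amine, which would give my films unrecorded curing time.

So I need rates before I make films. I'll mix clear cross-linking solution with pH-adjusted lysine hydrochloride at 20, 50, 100, 150 and 200 mM, in replicate, checking that the pH holds. Another set gets 50 mM plus 150 mM NaCl. If that drifts toward the 200 mM curve, salt is contributing.

I'll take blank-corrected readings at 437 nm every five minutes to 30 minutes, then at one and 24 hours. Apparent conversion is X(t) = A(t)/A∞, using the high doses' common final absorbance throughout. I want the highest X within the extra curing time I can accept.

My guess is 50 mM, though the evidence is narrow and color misses colorless adducts. Even then some curing will continue, so I'll wash the films and confirm that their modulus holds steady before fitting the calibration.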